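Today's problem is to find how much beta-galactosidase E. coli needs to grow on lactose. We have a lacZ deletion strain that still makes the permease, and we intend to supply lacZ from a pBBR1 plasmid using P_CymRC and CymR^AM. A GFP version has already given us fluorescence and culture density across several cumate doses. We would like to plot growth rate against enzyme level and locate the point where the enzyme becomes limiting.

The bottom of an induction curve is set by how much expression the repressor lets through. If that already supports growth, our threshold lies below every point we can measure, and subtracting the baseline removes no enzyme from the cells.

Now, CymR^AM contains S110G and A171V. On this backbone, those changes lift the baseline and squeeze the response into fewer doses. So we put back both Ser110 and Ala171, while retaining the engineered promoter and codon-optimized gene. We expect less leak than from either the evolved or the canonical circuit, though the evidence covers just one backbone and two species, so we run all three together.

We use solvent alone, then a few micromolar up to roughly 200 µM cumate, or more if needed for a plateau. We subtract blanks from fluorescence and OD600 and take their ratio.

Next we blot for uninduced LacZ and assay its activity against the enzyme-free strain. If residual activity still supports growth, we try single-copy integration and repeat. Finally, we measure growth, including empty-circuit and circuit-free controls with and without cumate.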